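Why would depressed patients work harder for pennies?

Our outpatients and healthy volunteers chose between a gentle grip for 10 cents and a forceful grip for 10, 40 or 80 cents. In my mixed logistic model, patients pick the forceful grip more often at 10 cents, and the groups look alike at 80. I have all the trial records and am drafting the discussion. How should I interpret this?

First, count who chose the forceful grip on every trial. Such people can be about three times as common among patients, inflating low-reward effort and masking a high-reward deficit in the others. Normally distributed random effects may not absorb them.

Compare their frequency between groups with Fisher's exact test. Then report the same model with and without them, giving contrasts and confidence intervals at each payment. Exclusion selects on the outcome, so if the fits disagree, present both the frequencies and how the remaining participants differ. Some labs find no imbalance, so let your own counts guide you.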